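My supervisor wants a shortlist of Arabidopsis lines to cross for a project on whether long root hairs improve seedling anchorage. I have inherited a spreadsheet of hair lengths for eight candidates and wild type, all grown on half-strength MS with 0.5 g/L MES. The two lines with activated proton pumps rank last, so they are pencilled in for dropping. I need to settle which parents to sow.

I cannot choose parents from this ranking yet. With so little MES, the pump lines can acidify the agar enough to cut their own hair growth short, so I might discard plants capable of long hairs.

I will regrow the candidates and wild type on the original medium and on 10 mM MES (1.95 g/L anhydrous), both at pH 5.7, then measure at one age and test the genotype-by-buffer interaction. If the pump lines overtake wild type on stronger buffer, they remain candidates, with a note that their advantage depends on buffering.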